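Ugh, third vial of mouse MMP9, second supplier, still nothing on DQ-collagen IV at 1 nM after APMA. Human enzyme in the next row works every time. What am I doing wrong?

Probably nothing in your handling. My best bet is the pairing of enzyme and substrate. DQ-collagen IV is human collagen, and at 1 nM, mouse MMP9 can sit at blank level on it while cleaving gelatin and peptides well. The reason is unknown and the effect isn't firmly established, so confirm it by running your mouse enzyme on DQ-gelatin. Three vials from two suppliers make bad enzyme unlikely, and the human row clears your buffer, substrate and reader.

If gelatin is flat too, the next suspect is activation, especially if you're using the human protocol for both. Mouse preparations can need different timing, and an overnight incubation may lose activity through autolysis. Activate at about 100 µg/mL with fresh 1 mM APMA at 37°C, sampling at 0, 1, 2, 4 and 24 hours. Less likely is loss on plastic, particularly if the mouse enzyme is carrier-free and the human isn't. Keep 0.05% Brij-35 in the buffer and dilute just before use in low-binding tubes.

One plate should separate these. Test the time points at 1 nM on DQ-gelatin (about 25 µg/mL, for 30 minutes) or a quenched MMP peptide, and run the 2 and 24 hour samples at 1, 5 and 20 nM on DQ-collagen IV, with human enzyme and an EDTA control alongside. Save some of each sample for SDS-PAGE, loading about 0.5 µg per lane.

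Activity on gelatin or peptide with little on collagen IV means the enzyme is fine, so switch to one of those for both species. More enzyme and a longer read may or may not rescue collagen IV. Activity that peaks and fades means you're overactivating. On the gel, look for a drop of roughly 10 kDa, remembering that mouse proMMP9 runs higher than human, at about 105 kDa, so the activated form can be mistaken for proenzyme. An unshifted band points to failed activation, and a vanishing one to autolysis. Don't rely on zymography as proof of activation, since the proenzyme clears gelatin too.

If APMA won't shift it, activate with MMP3 catalytic domain and include an MMP3-only control. I wouldn't buy a fourth vial before trying this.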